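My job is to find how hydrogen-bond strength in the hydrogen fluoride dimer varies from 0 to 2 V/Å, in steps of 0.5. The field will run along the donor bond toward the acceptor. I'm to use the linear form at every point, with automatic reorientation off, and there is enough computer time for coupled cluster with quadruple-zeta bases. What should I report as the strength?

The obvious fear is a switch from bent to linear partway through the scan, but using the linear form throughout removes that.

What matters more is that I need one number for how firmly two things hold together while something acts on both. Any convenient local reading may respond to that influence in its own way. It can stay put as the attachment strengthens, or move even with no partner present.

Both happen in this molecule. The H···F length plateaus over roughly my whole range, so it would have me report little change despite stronger binding. Meanwhile, a lone HF shifts its stretch by about 80 cm⁻¹ per V/Å, so crediting the entire dimer shift to the hydrogen bond would overstate the case.

I'll therefore report the binding energy, D(F) = 2E(HF, F) − E(dimer, F), with the monomer aligned and optimized afresh at each field. I'll use CCSD(T), extrapolating the triple- and quadruple-zeta correlation energies as (64E₄ − 27E₃)/37. Beside D will go the donor red shift, identified from the mode's displacements, and the monomer shift as its control. I expect qualitative agreement above about 0.5 V/Å. Near that onset, I'll claim strengthening only if D itself rises.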